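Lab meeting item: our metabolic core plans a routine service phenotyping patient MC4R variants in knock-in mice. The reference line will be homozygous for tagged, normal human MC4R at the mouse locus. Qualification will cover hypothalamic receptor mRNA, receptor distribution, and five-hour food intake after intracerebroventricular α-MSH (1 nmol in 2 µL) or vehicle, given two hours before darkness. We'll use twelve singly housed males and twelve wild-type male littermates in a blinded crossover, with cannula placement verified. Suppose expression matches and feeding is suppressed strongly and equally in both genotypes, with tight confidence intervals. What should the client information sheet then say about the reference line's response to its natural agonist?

The sheet can claim only what the qualification could have contradicted. Blinding, vehicle comparison and verified cannulas make bias or failed delivery unlikely explanations for the result, and tight intervals exclude a large difference hidden by noise. Matching mRNA and distribution argue against a gross expression defect. The tagged human receptor therefore appears to work in the feeding circuit.

Whether it has normal sensitivity depends on the dose. One nanomole in 2 µL is 0.5 mM. Diluted into roughly 40 µL of mouse cerebrospinal fluid, it gives about 25 µM, whereas α-MSH activates MC4R at nanomolar to tens of nanomolar concentrations. Degradation and limited penetration will lower the tissue concentration by an unknown amount, but the starting excess is around a thousandfold or more. Together with the strong suppression, this suggests a response near the top of the dose-response curve.

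On that plateau, a receptor needing ten times more agonist could suppress feeding just as well as the wild type. Tight intervals would then establish only that the plateaus match. Such a shift is plausible because either the tag or the human sequence could alter binding, surface delivery or coupling without changing mRNA or anatomical distribution. It also matters to clients, since endogenous α-MSH acts at submaximal levels, and an already impaired reference could distort the apparent severity of patient variants.

The sheet should therefore say: "In males, 1 nmol intracerebroventricular α-MSH suppressed five-hour food intake comparably in the reference line and wild-type littermates. This dose is probably near maximal, and equivalent sensitivity to lower doses or endogenous agonist has not been established." Calling the response simply normal would risk concealing a partial loss of function, so that wording should wait for a dose-response comparison extending into the submaximal range in both genotypes.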